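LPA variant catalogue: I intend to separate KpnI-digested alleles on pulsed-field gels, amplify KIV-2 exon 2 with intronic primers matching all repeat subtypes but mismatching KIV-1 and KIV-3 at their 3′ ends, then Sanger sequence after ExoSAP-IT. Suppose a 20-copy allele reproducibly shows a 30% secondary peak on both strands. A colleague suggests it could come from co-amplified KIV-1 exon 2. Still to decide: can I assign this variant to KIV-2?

The colleague's suggestion has a reasonable basis, since the kringle exons are very similar and a 3′ mismatch reduces priming without always abolishing it. Separating alleles on a gel should not be relied on to remove the neighbouring kringles either. The issue is how much signal KIV-1 could supply.

An allele has one KIV-1 against, here, 20 copies of KIV-2. If primer discrimination failed completely, KIV-1 would contribute 1 in 21 templates, or about 5%. Even if KIV-3 also amplified fully and carried the same base, the two would contribute about 9%. For KIV-1 alone to reach 30%, it would need to be recovered roughly nine times as efficiently as each KIV-2 copy, despite being the mismatched template. Once a mismatched primer has been extended, its descendants match and amplify normally, but that only ends the handicap and gives no advantage. A private mutation restoring the primer match would likewise bring KIV-1 only to about 5%.

Sanger peak heights could also exaggerate a minor base, because terminator incorporation varies with sequence context. That can readily shift an estimate by several percentage points, but inflating 5% to 30% would require about an eightfold bias in relative signal on both strands, which have different contexts. This is very unlikely, and reproducible agreement between strands also argues against a sequencing artefact or a chance polymerase error.

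The variant can therefore be assigned to KIV-2. A 30% peak corresponds to roughly six of the 20 repeats, best catalogued as an approximate fraction because the peak heights are uncalibrated. Any KIV-1 contribution would amount to about one copy's worth at most and would not alter the assignment. The data do not identify which repeats within the array carry the variant.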